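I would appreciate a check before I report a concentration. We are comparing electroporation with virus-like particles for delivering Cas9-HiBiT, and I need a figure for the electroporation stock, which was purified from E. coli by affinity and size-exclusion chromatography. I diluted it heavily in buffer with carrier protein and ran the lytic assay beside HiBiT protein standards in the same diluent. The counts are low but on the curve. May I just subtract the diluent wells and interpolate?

A quick buffer subtraction would overstate Cas9 if the sample contributed light unrelated to its tag. That can happen with MMLV/VSV-G preparations, where even untagged particles give lytic signal and weak readings must be compared with matched untagged batches. Your stock is purified bacterial protein and contains none of those particles, so your diluent is the right blank. Go ahead as you proposed.

1. Average the diluent wells and subtract that value from both standards and samples.
2. Fit the linear portion of the standard curve.
3. Use sample dilutions that lie within it and exceed the blank by more than three of its standard deviations.
4. Interpolate each, multiply by its dilution factor, and check that the estimates agree before averaging them.

Low counts are expected after heavy dilution. If they are noisy, read a less dilute aliquot. Report the result as the concentration of HiBiT-tagged protein, together with its replicate spread. You do not need to produce any particle controls to measure this stock.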